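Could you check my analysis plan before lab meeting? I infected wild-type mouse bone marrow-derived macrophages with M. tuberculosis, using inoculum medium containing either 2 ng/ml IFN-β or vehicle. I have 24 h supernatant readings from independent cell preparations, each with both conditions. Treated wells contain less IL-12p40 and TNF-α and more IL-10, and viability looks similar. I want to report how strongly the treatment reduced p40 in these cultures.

Most people would divide treated by untreated concentrations and report the percentage suppression, and that is right here. Expecting suppression becomes unsafe when macrophages receive IFN-β 8–12 h before infection. On limited evidence, that schedule raises p40 and TNF-α even while IL-10 increases. Your IFN-β was in the inoculum, so the cells had no advance exposure, and you need no timing series for this question.

Average the technical replicates within each preparation, then calculate R as p40 with IFN-β divided by p40 with vehicle. Take the mean and confidence interval of log R across preparations and transform them back. Report suppression as 100 × (1 − R), and show each preparation as a point. A loss of around two thirds would be unsurprising. Present TNF-α and IL-10 as ratios too.

You can then state that IFN-β added at infection suppressed IL-12p40 at 24 h. Keep that schedule in the sentence, because pretreatment and receptor deletion would each need a prediction of their own.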